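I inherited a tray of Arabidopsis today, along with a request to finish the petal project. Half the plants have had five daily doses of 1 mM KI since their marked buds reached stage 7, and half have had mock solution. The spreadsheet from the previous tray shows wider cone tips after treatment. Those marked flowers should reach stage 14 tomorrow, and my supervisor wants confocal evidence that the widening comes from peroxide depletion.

My first thought is to run CM-H2DCFDA and stop when it looks dim. But that assumes superoxide stayed put through five days of scavenging. H2O2 seems to limit its buildup, and petals dosed this way tend to be brighter with dihydroethidium (DHE). I could be looking at cells with extra superoxide.

So I'll divide each flower's petals between 10 µM CM-H2DCFDA and 40 µM DHE, for 30 minutes each, and rinse the first set three times. Which sample sets the gain? For DHE it has to be KI, or I might clip the very increase I'm measuring. For CM-H2DCFDA it is mock. Then I'll freeze the settings, stay in the adaxial mid-blade and calculate background-corrected KI/mock ratios.

I expect DHE above one and CM-H2DCFDA below. Still, only pictures support that rise, and other groups don't all agree, so I need my own numbers. The next tray should include 5 mM n-propyl gallate to confirm that DHE dims when superoxide is scavenged.

If the dyes move oppositely, I'll tell my supervisor that either change, or both, could explain the widening.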